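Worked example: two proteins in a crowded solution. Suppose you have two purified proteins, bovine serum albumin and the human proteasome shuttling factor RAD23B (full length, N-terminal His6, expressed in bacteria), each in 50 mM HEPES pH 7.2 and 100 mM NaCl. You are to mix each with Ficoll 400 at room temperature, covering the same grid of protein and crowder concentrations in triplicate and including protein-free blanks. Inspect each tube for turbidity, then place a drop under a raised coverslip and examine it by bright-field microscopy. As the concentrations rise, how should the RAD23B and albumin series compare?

I start with what Ficoll does: it excludes volume and so favours association, especially between molecules that already have several ways to stick together. RAD23B has a ubiquitin-like domain and two ubiquitin-associated domains that can bind it weakly, joined by long flexible regions. Those contacts can link molecules into a network. Polyubiquitin would strengthen that network, but sufficient crowding can make weak self-association enough. Albumin is compact, very soluble and negatively charged at pH 7.2, with no comparable set of contacts.

What else differs between my samples? Only RAD23B has a His6 tag, so any tag effect would not cancel against albumin or the blanks. To account for droplets, though, six residues would have to supply most of the attraction in a protein of about 400. Histidines are mostly uncharged at this pH, and bridging between tags would need appreciable nickel or zinc, which the buffer doesn't supply and a properly exchanged preparation should not retain. I can see the tag nudging the threshold, but it is unlikely to create the contrast.

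I also wonder whether the same grid is a fair comparison. At equal mass concentration, RAD23B at roughly 44 kDa provides about one and a half times as many molecules as albumin at 66 kDa. That is small beside albumin's wide margin of solubility. Buffer and temperature match, the blanks account for Ficoll's own haze, and microscopy separates round droplets from irregular precipitate that would also look turbid.

I therefore expect RAD23B to stay clear at low concentrations, then turn turbid and form spherical droplets that can fuse. These should become more numerous or larger as protein and Ficoll rise, with less protein needed at higher Ficoll. Albumin should remain clear and essentially free of droplets over the same ordinary range, like the blanks.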